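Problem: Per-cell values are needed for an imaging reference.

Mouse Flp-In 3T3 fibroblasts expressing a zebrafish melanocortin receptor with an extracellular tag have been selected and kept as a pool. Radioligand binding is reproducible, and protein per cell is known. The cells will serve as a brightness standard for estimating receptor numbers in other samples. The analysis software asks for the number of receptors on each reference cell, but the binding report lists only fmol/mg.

Cause: Binding yields a population average, which may describe few actual cells. A common integration site and drug resistance do not ensure even expression. With some receptors, a pool contains both undetectable and intensely stained cells. If half are negative and you assign the average to the visible ones, every calibrated count will be about twofold too low. Evidence on which receptors behave this way is thin, so examine your own pool.

Remedy:

1. Obtain the average from M = 0.602 × Bmax × P, where Bmax is in fmol/mg and P is picograms of protein per cell.

2. Label the compartment that the radioligand sampled. Stain live, chilled cells for surface sites, or permeabilise for total sites. A cell with a dim surface may hold plenty of receptor inside.

3. Find cells by their nuclei, and set the positive threshold with parental fibroblasts. This step matters most, because finding cells by receptor signal silently discards the negatives.

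4. Subtract background. Assign each cell M times its intensity divided by the mean intensity of all cells. With a negative fraction f, positives should average M/(1 − f).

5. If images are not yet available, explore f = 0, 0.25 and 0.5 with positive-cell CVs c of 0.35 to 1.5. Use a lognormal with σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. These are trial values. If the resulting calibration range is unacceptable, wait for images.

6. Confirm that the assigned or simulated values recover M, the share of negatives and the bright tail.

If staining shows one tight positive peak, a narrow distribution around M is adequate. Otherwise, sorting the brightest tenth may give a more even standard, but repeat both binding and staining afterwards. Adding a signal peptide can raise expression without making it uniform.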